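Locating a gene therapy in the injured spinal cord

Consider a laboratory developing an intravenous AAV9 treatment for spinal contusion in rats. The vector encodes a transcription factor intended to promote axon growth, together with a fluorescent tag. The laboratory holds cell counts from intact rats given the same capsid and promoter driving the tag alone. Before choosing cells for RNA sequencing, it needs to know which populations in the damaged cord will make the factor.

The existing counts cannot settle this question. A blood-borne vector meets the endothelium first, and injury changes that tissue. A transcription factor can then alter the cells that express it. Two vectors sharing a capsid and promoter may therefore label very different populations. The evidence comes from mouse stroke and another capsid, so the effect in rat cord must be measured.

Give the complete therapeutic vector to contused rats, using the intended dose, route and timing. Add contused and intact groups that receive the tag alone. Collect cords near days 3 and 7 and at the endpoint, since early expression can disappear. Stain for the tag and the factor alongside CD31, NeuN, GFAP, Iba1 and Olig2. Record densities and percentages separately for the lesion, its border and distant cord. If the factor might change cell identity, include independent lineage tracing.

Choose populations for sequencing from the therapeutic group's counts. Before excluding an unlabeled population, test it for cargo RNA and vector genomes, because cells can express cargo without visible fluorescence.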